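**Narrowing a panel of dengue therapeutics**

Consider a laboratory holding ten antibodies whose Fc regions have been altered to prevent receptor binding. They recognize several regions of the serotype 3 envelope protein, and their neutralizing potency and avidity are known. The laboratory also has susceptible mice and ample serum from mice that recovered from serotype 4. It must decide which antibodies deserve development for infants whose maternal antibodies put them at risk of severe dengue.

The most consequential choice is the enhancing serum. A therapeutic antibody seems to work partly by competing with antibodies already present. Because murine and human repertoires differ, a candidate can fail against the former yet protect against the latter.

The laboratory should therefore collect convalescent sera from two or more people whose only infection involved a serotype other than 3. Each is titrated to peak enhancement on FcγRIIA-bearing K562 cells. Virus meets serum first, then candidate, then cells, and infection is counted after 48 hours:

Relative infection = percentage infected with serum and candidate ÷ percentage infected with serum alone.

Values under roughly 0.5 at 1,000 ng/mL suggest protection. Neutralization and avidity, by contrast, are useful guides only within an epitope class.

All ten candidates then enter mice given piloted doses of the same sera, alongside nonbinding, known protective and nonimmune-serum controls. These outcomes determine elimination, while mouse serum supplies only a harsher ranking test.

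Support for this approach is limited, and human serum may simply be easier to overcome. The cutoff must be checked against survival for each donor.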